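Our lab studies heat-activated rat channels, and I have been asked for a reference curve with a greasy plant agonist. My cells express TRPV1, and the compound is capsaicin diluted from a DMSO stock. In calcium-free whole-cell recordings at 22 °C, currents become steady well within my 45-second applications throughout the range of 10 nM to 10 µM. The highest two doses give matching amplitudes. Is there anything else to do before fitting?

You can fit these recordings as they are. Extra preparation becomes necessary when an agonist cannot produce a steady response at the concentrations that dissolve. This happens with weak cannabinoid agonists of rat TRPV2, where the remedy is to prime once to about 60 °C without agonist and then dose at 42 °C. You have a potent agonist of TRPV1, and your currents already level off with both time and dose, so there is no reason to heat the cells.

Average the flat end of each application at a single voltage, and subtract the current recorded before capsaicin. For every cell, fit I = Imax/[1 + (EC50/c)^h], in which c is the capsaicin concentration and h is the Hill coefficient. Check that your doses bracket the midpoint and that the residuals show no systematic pattern. Confirm that matched DMSO alone, and capsaicin on untransfected cells, produce negligible current. Finally, summarize log EC50 across cells, stating the voltage, the calcium-free conditions and the temperature of 22 °C.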